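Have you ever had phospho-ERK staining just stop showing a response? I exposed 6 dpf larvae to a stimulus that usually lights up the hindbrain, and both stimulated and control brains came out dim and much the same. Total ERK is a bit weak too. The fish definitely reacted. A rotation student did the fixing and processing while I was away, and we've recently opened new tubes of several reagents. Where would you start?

I'd start with the processing, particularly antigen retrieval and permeabilisation. Total ERK shouldn't depend on the stimulus, so its weakness points to a step both stains share. Have the student talk you through what they did, including times and which tubes they used.

These are the causes I'd consider, in order:

1. Retrieval or permeabilisation was missed or too mild. The usual treatment is 150 mM Tris-HCl at pH 9 for 15 minutes at 70°C, then 0.05% trypsin-EDTA for about 45 minutes on ice. Check the pH and actual temperature. A bright surface with a dim interior suggests poor penetration.

2. Fixation was slow or the fixative was bad. Phospho-ERK changes within minutes, so a delay can erase the response, although delay alone wouldn't weaken total ERK. Use a mesh basket to move larvae within seconds into fresh 4% paraformaldehyde in PBS with 0.25% Triton, and leave them overnight at 4°C. A whole weekend in fixative can mask both epitopes.

3. A new reagent is wrong or weak. Check shared buffers and trypsin first, then antibody identity, storage and secondary species. About 1:500 is usual for both primaries. A bad phospho-ERK antibody alone wouldn't explain both channels.

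First image an old, good specimen at the same settings to rule out the microscope. Then fix stimulated and control larvae yourself and stain them alongside any of the student's unstained leftovers, splitting each set between new reagents and old or borrowed ones. Include a positive control given about 10 mM pentylenetetrazol for 15 minutes, which should light up much of the brain.

If only the student's fish fail, blame fixation or storage. If only the new reagents fail, swap them back individually. If everything works, it was probably a staining step, and if nothing does, borrow proven antibodies and remake the buffers.

I'd repeat the experiment regardless, because dividing by weak total ERK won't recover a trustworthy response.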